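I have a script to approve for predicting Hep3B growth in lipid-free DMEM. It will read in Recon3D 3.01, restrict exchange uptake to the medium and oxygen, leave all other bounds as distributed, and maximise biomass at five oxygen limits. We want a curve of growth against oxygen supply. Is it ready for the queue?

Setting the exchanges controls only one way in. Any other reversible boundary reaction can import material, and an optimiser will use it to get whatever the network cannot build, while returning plausible numbers.

Here the default triglyceride sink will act as a source, so our curve would include carbon and energy absent from the flask. Simply closing it gives zero growth, because it conceals the lack of any synthesis route to Rtotal, Rtotal2 and Rtotal3, the generic chains in biomass phospholipids.

I'll send the script back for two changes. It must close sinks and demands, and it must supply the missing route: a reversible cytosolic pool turning one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA, plus interconversion of that product with Rtotal2-CoA and Rtotal3-CoA. Before signing off, I want to see every donor producible, growth in DMEM, and no ATP or carbon from an unfed model.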